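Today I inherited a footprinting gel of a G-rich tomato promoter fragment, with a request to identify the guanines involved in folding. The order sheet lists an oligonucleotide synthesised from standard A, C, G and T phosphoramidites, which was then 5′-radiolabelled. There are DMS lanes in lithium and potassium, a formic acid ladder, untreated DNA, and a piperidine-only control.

Before numbering anything, I need to know which residues can give bands. In strands containing 5-aminoallyl-dU, that residue can cleave after either DMS or formic acid followed by piperidine, and overlooking it throws off the count. This order sheet lists only the four ordinary bases, and the radiolabel does not change them. The usual reading applies.

I will read the ladder as A+G and the DMS lanes as G, expecting gaps at C and T. Because the smallest fragments may have been lost, I will start from a distinctive purine cluster. A cut that destroys residue n gives a labelled product of n−1 nucleotides. Bands strong only in the ladder are adenines, and those shared with the lithium DMS lane are guanines.

After inspecting the controls for breakage, I will subtract background and divide each band by its lane total. Protection at each guanine is then 1 − (potassium intensity / lithium intensity). I will report the protected runs as candidate quadruplex tracts. No additional comparison strand is needed.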